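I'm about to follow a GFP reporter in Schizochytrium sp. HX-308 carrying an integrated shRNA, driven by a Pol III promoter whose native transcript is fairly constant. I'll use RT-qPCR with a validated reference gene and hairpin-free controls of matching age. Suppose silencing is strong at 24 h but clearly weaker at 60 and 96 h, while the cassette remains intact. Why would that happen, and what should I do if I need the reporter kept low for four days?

An intact cassette doesn't guarantee constant knockdown, because target transcription and the silencing machinery can both change during a run. In HX-308, reporter knockdown is weaker at those later times than at 24 h, across several promoters.

The reason isn't settled. A likely one is that the strain has no RNA-dependent RNA polymerase (RdRP) to amplify the silencing signal, since supplying one helps. It is also possible that hairpin output or the machinery declines as cells turn to storing lipid, and that RdRP merely makes up the difference.

You can proceed the same way in either case. Confirm the pattern in three independent transformants with the controls you describe, and judge the construct by its 96 h value, since the first reading would overstate it. Co-expressing Schizosaccharomyces pombe RdRP steadies silencing in this strain and improves 96 h reporter knockdown by roughly 20%. It costs another transgene, and its effects on growth, titer and off-target silencing aren't established. If your late knockdown falls short, add RdRP, repeat the time course, and monitor growth and titer.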